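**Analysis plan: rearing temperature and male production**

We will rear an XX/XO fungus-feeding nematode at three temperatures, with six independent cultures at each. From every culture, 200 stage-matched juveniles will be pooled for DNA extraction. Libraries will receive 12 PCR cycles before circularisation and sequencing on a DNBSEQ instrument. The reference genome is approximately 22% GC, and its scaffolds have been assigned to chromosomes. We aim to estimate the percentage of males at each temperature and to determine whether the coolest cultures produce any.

No culture will be scored until we know the X:autosome depth ratio of females. The conventional formula, 2(1 − R), takes that ratio to be 1, but PCR can under-represent AT-rich fragments. In *Strongyloides ratti* it can be about 0.68, apparently because the X is some two percentage points poorer in GC. A similar bias would make a male-free culture appear roughly two-thirds male. Support is thin and experience varies among laboratories, so we will measure the effect in our own workflow.

1. **Compare composition.** We will calculate X and autosomal GC content, treating a two-point gap as potentially serious. An AT-richer X would tend to exaggerate males, while a GC-richer X could conceal them.

2. **Measure the baseline.** Every batch will include replicate libraries of unmated females, matched to the pools for DNA input, polymerase, cycles, platform and mapping filters. Their mean ratio will be b.

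3. **Estimate male fractions.** For each pool's ratio R, we will calculate m = 2(1 − R/b), assuming equal DNA per juvenile. Temperatures will be compared using cultures as replicates.

4. **Model the baseline if controls fail.** We will split uniquely mappable sequence into fragment-sized windows and average autosomal depth in narrow GC bins. These averages will predict each X window's depth, excluding bins with sparse autosomal data. Mean predicted X depth over mean autosomal depth will give b, and R will come from the same windows. This is a fallback because it can miss mapping and assembly faults.

5. **Flag borrowed values.** If only summary depths are usable, we will seek a baseline from this species under a similar protocol and mark the estimates provisional.

6. **Validate.** Corrected ratios must be steady across GC bins and X scaffolds, near 1 for females and near 0.5 for any male controls. Uncertainty will come from replicate libraries, since a 5% error in b can move m by up to about ten percentage points. Values far outside 0–100% will count as failed calibration.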